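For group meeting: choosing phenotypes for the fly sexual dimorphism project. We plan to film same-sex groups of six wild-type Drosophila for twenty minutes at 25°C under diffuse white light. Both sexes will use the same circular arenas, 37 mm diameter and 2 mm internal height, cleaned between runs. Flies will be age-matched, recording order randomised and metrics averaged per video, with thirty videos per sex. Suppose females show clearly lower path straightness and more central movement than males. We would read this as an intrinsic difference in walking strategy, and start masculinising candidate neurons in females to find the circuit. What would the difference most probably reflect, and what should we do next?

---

Randomised order, matched ages and cleaning make time of day, age and residual odours unlikely explanations. Thirty videos per sex, analysed per video, should also give a reproducible difference. The question is whether that difference requires distinct walking circuits.

Social behaviour could contribute, since males and females interact differently within groups. Tracking jitter could also make slower flies appear less straight, although it would not readily explain a shift towards the centre.

The arena itself is more concerning, because identical dimensions do not impose identical constraints. Females are larger than males, and a 2 mm ceiling leaves little clearance for a standing fly with its wings and moving legs. Females would be more likely to touch the lid or struggle when moving between floor, wall and ceiling. Interrupted runs and reorientation would lower straightness and could disrupt the sustained wall following that keeps flies at the perimeter. One physical cause could thus produce both results, while the smaller males move comparatively freely.

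Neuronal masculinisation would be a poor test of this. It would generally leave a female-sized body, so a long screen could yield nothing, or find lines that merely change size or activity.

The difference therefore most probably reflects body size interacting with the low ceiling, rather than an intrinsic walking strategy. Confidence is moderate, since actual clearance has not been measured and real locomotor sex differences exist. Before starting the genetics, repeat the comparison at 2 mm and about 3.5 mm, keeping diameter and group size fixed and measuring body size from the videos. If the gap shrinks substantially with headroom, choose another phenotype. If it persists, and also appears in flies filmed alone, the circuit search is justified.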